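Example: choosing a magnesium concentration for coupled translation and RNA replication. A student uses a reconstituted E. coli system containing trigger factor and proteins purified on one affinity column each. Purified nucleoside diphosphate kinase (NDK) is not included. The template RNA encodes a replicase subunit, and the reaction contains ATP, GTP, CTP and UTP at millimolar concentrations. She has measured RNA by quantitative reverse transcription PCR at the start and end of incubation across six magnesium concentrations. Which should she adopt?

The purity of such a mixture becomes critical when CTP must be made from CDP by newly translated NDK. Host enzyme carried in with the components can then drive the reaction without the gene. In that setting one omits trigger factor, which can retain NDK activity despite stringent purification, and cleans the other proteins and the ribosomes.

Here CTP is an ingredient. Replication does not wait for NDK to be translated, and a trace of host kinase cannot stand in for the encoded replicase subunit. The ordinary titration is therefore valid.

For each reaction, divide the final RNA amount by the starting amount. Average independent replicates and plot this fold increase against magnesium concentration. Use a no-template control to detect contamination, and a translation-inhibited control to confirm that copying requires new protein. Choose a concentration near the middle of the best-performing range, extending the series if the maximum lies at either end.

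The student should keep her mixture as it is. Further purification could reduce translation without improving the comparison.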